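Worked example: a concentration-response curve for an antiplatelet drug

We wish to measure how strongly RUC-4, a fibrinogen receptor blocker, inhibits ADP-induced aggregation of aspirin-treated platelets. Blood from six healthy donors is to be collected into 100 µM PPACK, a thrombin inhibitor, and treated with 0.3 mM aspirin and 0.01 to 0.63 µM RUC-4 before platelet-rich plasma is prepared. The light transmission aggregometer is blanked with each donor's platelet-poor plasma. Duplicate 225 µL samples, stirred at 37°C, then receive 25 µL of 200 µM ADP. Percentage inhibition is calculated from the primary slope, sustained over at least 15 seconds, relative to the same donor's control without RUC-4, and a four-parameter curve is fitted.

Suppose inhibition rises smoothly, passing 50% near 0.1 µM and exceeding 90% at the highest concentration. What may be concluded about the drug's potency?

My first question is whether the primary slope could misrepresent inhibition compared with the extent of aggregation. The slope reflects how quickly activated platelets are bridged by fibrinogen, which is the very step RUC-4 blocks. Later readings also depend on secretion and aggregate stability, so partly inhibited samples that aggregate and then disperse could give a somewhat different IC50. To overturn the conclusion, though, platelets with less than a tenth of the control rate would have to catch up substantially. That seems unlikely, since the blocker remains present, the ADP response wanes and aspirin removes thromboxane amplification. I would expect a modest numerical difference between endpoints, with the same overall picture.

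Next I consider the anticoagulant. RUC-4 competes with the magnesium ion in the receptor's ligand-binding site, so chelation could exaggerate its potency. PPACK leaves calcium and magnesium at physiological levels, however, and inhibiting thrombin does not prevent activation by ADP, so that concern does not apply.

Finally, I check the concentrations. Adding 25 µL of agonist to 225 µL gives 20 µM ADP, a strong stimulus, and dilutes the drug by only 10%, which is small on a curve spanning about sixtyfold. Because the drug goes into whole blood, its free plasma concentration need not equal the nominal one, so I would express the result as the concentration added to blood.

I conclude that RUC-4 is a potent inhibitor of ADP-induced aggregation in aspirin-treated human platelets at physiological cation levels. Its IC50 is about 0.1 µM, measured by primary slope against 20 µM ADP, and inhibition is nearly complete at 0.63 µM.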